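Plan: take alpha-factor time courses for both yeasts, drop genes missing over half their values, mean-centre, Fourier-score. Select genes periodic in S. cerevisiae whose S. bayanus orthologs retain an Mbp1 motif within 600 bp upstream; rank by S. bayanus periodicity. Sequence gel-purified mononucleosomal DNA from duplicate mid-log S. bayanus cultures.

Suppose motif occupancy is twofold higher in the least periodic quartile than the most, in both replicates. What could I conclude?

Every selected gene cycles in S. cerevisiae and still has an Mbp1 motif in S. bayanus, so outright loss of the motif cannot explain why some cycle weakly. A nucleosome covering the site could, by restricting access for MBF. A twofold difference in both cultures is substantial, provided it is spread across the genes in each quartile, which a rank test on per-gene values will show.

Does it matter that the nucleosomes come from unsynchronised cells? Their occupancy is an average over the cycle, so a site that opens only briefly in G1 would look mostly covered. That would tend to make periodic genes resemble nonperiodic ones, shrinking the contrast. Both quartiles also come from the same libraries, so they share the cell-cycle mixture, extent of digestion and sequencing depth. The comparison stands.

The design measures an association. Nucleosomes might exclude MBF, or weaker MBF binding might let nucleosomes settle over the site. Occupancy is also measured only in S. bayanus, so a claim that it changed between species would need the matching S. cerevisiae map.

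I could conclude that, among these orthologs with a retained motif, those with the weakest periodicity in S. bayanus have about twice the nucleosome occupancy over their Mbp1 sites as those with the strongest. This supports reduced site accessibility as an explanation for how periodic expression can differ between species while the binding motif is conserved.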